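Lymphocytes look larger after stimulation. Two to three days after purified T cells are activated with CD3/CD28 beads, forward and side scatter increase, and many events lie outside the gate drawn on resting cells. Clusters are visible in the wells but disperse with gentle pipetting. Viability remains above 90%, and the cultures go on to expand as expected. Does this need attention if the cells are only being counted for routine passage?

No, this is normal. Activated T cells become larger, more granular blasts and cluster around the beads, and your viability and expansion show that the cultures are healthy.

Just make sure the count includes the larger cells:

- On a cytometer, widen the scatter gate to include the blasts, or you will undercount. Lower the scatter gain if events run off scale.
- On an automated counter, check that the size range covers blasts, usually about 10 to 15 µm across, and excludes the beads, which are 4.5 µm for standard Dynabeads.
- With any method, including a haemocytometer, pipette gently just before sampling so that clusters aren't counted as single cells. If you remove beads magnetically, resuspend well first to avoid losing attached cells.

Then passage as usual, diluting to around 0.5 to 1 million cells/mL every two to three days with your normal IL-2. Expect the cells to shrink again as activation wanes, usually during the second week.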